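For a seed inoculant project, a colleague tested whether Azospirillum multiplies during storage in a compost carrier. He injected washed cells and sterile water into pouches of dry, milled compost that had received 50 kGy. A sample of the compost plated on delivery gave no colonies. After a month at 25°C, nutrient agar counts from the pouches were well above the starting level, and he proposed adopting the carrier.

The proposal needs evidence that those colonies are Azospirillum. A blank plate on delivery examines very little compost and can miss rare cells that withstood irradiation. A warm, moist month gives them time to dominate. Ten cells per gram doubling twice daily would pass a million within nine days. There is little evidence on how commonly this happens, so he must test his own batch.

The most useful addition is a set of replicate pouches given only sterile water, stored beside the inoculated ones and plated on every sampling date through the last. He should hold those plates for a week or longer and state the detection limit. He should also test each colony type from his existing plates by strain-specific PCR, then multiply the total by the fraction confirmed. Color cannot settle identity, since both Azospirillum and Deinococcus can look pink.

Growth in the water-only pouches calls for autoclaving the moist carrier in suitable final containers and retesting. Heat changes its chemistry, so all containers need the same treatment. If they remain blank and identity is confirmed, nutrient agar counts will serve.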